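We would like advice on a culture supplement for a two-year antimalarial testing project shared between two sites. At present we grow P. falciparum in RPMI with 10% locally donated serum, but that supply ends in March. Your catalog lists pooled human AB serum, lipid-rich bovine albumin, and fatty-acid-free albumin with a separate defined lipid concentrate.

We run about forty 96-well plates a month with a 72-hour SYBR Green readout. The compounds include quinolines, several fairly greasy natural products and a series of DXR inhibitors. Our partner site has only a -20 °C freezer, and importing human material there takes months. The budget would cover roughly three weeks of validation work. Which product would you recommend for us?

We recommend the lipid-rich bovine albumin. It is widely used for SYBR Green assays, avoids importing human material, and lets both sites share one lot. Check your partner's bovine import rules now.

Use 5 g/L in RPMI with 25 mM HEPES, about 2 g/L bicarbonate and 50 mg/L hypoxanthine. Allowing 3 to 5 L monthly for plates and maintenance, 1 kg should cover two years with a reserve. Store powder as labeled and freeze filtered 5% stock in aliquots at -20 °C.

Validate before your serum runs out. Spend ten days adapting cultures, starting with a 50:50 mix of media, then run three comparisons against serum using chloroquine, fosmidomycin and representatives of each class. Aim for at least fourfold growth per cycle and Z' above 0.5, and run the same reference compounds at both sites.

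Expect IC50 shifts from altered binding, especially for greasy natural products and lipophilic quinolines, so keep old and new data separate. The DXR inhibitors may shift too, since parasites can partly bypass the block by salvaging a lipid, probably geranylgeraniol. Both serum and lipid-rich albumin can supply it, so neither gives a salvage-free baseline. Recheck that series with any new lot, even if growth is normal.

Fatty-acid-free albumin with defined lipids is better for studying that rescue, though it may not eliminate salvage, and optimizing growth could exceed your three weeks. Pooled AB serum is the fallback for isolates that won't adapt, and is useful for checking leads at your own site.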